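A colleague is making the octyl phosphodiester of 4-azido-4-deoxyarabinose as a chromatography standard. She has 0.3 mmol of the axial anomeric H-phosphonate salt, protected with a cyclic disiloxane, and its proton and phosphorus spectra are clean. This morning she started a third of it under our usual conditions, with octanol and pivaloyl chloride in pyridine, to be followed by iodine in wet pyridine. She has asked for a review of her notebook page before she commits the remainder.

Replace pyridine with 2,6-lutidine in both the coupling and the iodine solution. Once activated, the anomeric phosphorus group of this reactive sugar leaves easily. Pyridine is a nucleophile in enormous excess and can take its place, making an N-glycosyl pyridinium salt a major by-product. The methyl groups of lutidine hinder that attack.

For the remaining 0.2 mmol, she should proceed as follows.

1. Co-evaporate the salt with toluene and leave it under vacuum overnight.
2. Dissolve it in 2–4.8 mL of dry lutidine and stir with 4–5 equivalents of octanol for ten minutes.
3. Add 4.5 equivalents of pivaloyl chloride dropwise at room temperature.
4. Allow about 22 hours, checking aliquots by ³¹P NMR. Move on as soon as coupling is complete, because extra time opens the disiloxane.
5. Cool to 0 °C, add 1.5 equivalents of iodine in 2 mL of 50:1 lutidine/water, and stir for an hour.
6. Quench with thiosulfate in triethylammonium bicarbonate buffer and extract into chloroform.
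7. Purify on silica with 0–10% methanol in chloroform containing 1% triethylamine, repeating if necessary. Wash with the buffer to obtain the stable triethylammonium salt.

In CDCl₃, the diester should resonate near −2 ppm, and its anomeric proton should retain a 6–7.5 Hz coupling to phosphorus. Peaks near −5 and −9 ppm indicate the pivaloyl phosphonate and pivaloyl phosphate, respectively. If they are large, she should try five equivalents of alcohol, 2.5 of pivaloyl chloride and less solvent.

She can plan on a yield of roughly 40%. The size of the advantage over pyridine has not been measured, so it is worth examining this morning's reaction, including its aqueous washes, for the pyridinium salt.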